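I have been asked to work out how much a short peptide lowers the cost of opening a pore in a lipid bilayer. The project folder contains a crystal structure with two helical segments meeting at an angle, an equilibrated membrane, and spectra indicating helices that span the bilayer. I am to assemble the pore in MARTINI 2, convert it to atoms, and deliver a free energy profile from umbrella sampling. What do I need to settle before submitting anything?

My most important decision is to mark every residue as helical in the coarse-grained topology. The spectra describe the state I am building, so they outrank the crystal. Copying its turn would remove helical dihedral restraints and let peptides enter the pore folded into a U. Straightening can take microseconds, so those shapes would outlast my atomistic windows. They support the pore poorly, and I could get a steady profile that sits tens of kJ/mol higher. I am not forbidding a kink, since the atomistic peptide can still bend.

I will adsorb the peptides on one leaflet, pull open a defect, and hold it for 5 µs so they can line it. Then I will widen it in stages and equilibrate each window for 500 ns. I need counts of spanning and folded peptides on both sides of backmapping, three independent preparations, and a bare membrane control.

This default rests on one peptide and one force-field pairing, and other labs report mixed results. I should therefore test a hinged version if time allows and report it separately. Evidence of a sharp bend inside pores would make me keep the hinge.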